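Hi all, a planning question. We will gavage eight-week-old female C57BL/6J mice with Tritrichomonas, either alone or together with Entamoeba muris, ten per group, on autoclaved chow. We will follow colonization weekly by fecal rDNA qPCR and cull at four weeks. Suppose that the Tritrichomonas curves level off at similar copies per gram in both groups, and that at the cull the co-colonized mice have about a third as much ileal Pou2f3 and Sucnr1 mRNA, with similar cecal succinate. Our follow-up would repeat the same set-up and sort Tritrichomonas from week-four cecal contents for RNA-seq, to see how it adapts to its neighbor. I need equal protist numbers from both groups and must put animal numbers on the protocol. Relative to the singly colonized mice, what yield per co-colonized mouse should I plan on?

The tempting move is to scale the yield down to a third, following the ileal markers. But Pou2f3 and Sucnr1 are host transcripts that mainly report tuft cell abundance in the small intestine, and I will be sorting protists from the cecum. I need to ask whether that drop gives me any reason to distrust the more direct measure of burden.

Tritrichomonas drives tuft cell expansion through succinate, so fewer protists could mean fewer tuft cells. To reject that simple explanation, I would need to know that fecal copies or succinate fall whenever cecal numbers do. Neither has been calibrated that way here. Feces report what is shed, and succinate is a pool shared with the bacteria. A dampened host response is also possible, so the stated results alone do not give me a yield.

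The missing fact is one that only an experiment could have supplied. Fecal rDNA and cecal succinate can both stay level while Entamoeba lowers the cecal Tritrichomonas burden, and ileal Pou2f3 and Sucnr1 tend to fall with that burden. The support is correlational and limited, and it does not exclude an additional effect on the host. It is enough to make a shortfall at the sorter the outcome I should prepare for.

I would plan on a clearly lower yield and request three co-colonized mice for each singly colonized one, so thirty against ten. I am surer of the direction than of the factor, since a third as much mRNA need not mean exactly a third as many cells. The first cull is happening anyway, so I would quantify Tritrichomonas by qPCR in weighed cecal contents from both groups and adjust the numbers before starting the follow-up.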